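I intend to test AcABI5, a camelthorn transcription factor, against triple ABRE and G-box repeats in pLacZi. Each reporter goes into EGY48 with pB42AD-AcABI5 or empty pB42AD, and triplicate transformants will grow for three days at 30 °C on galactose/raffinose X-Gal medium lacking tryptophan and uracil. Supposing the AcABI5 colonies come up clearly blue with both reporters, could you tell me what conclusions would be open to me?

Let's ask what else could make these colonies blue. Yeast has its own factors that recognise the G-box core, including Cbf1 and Pho4, and the minimal promoter can leak. But our empty pB42AD colonies have the same reporter, host, medium and three days of development, so that background should appear in them too. To mimic binding, it would have to be much stronger specifically with AcABI5. Reporter copy number can vary between transformants, but is unlikely to favour AcABI5 consistently across triplicates and both reporters.

What doesn't cancel is the fusion protein itself. Could it activate through flanking DNA? That is possible, but an ABI5-type bZIP recognising these ACGT-core motifs is much more likely. Mutated repeats would confirm the sequence specificity.

So, provided the empty-vector colonies stay white or clearly paler, we can conclude that AcABI5 binds the ABRE and G-box reporters in yeast, most likely directly. Equally blue controls would make that reporter uninformative. Because B42 supplies an activation domain and the repeats are synthetic, the conclusion concerns binding, and leaves open whether AcABI5 activates transcription itself or regulates any particular camelthorn promoter.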